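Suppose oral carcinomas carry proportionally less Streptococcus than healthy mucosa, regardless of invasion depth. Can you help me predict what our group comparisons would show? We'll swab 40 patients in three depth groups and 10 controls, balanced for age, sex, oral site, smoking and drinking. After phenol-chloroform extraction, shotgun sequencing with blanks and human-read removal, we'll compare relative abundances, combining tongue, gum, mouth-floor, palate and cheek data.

Let's put rough, illustrative numbers on the board: Streptococcus at 30% in our ten controls and 15% in each depth group of about thirteen patients.

Could pooling sites distort that? Cheek and tongue might differ by 20 percentage points, but a bias requires the site mix to differ between groups, and we have balanced it. Even two misplaced patients out of thirteen would shift a mean by only about three points, against our fifteen-point disease effect. Pooling mainly adds scatter, which including site in the model reduces.

Could we run out of bacterial reads? Tumour swabs might be 90–99% human DNA. From an assumed 20 million reads, we would still keep roughly 200,000 to two million, giving tens of thousands of Streptococcus reads or more. Counting error is tiny beside variation between people. Reagent contaminants would have to supply about half the tumour microbial reads to mimic our effect, which is unlikely for oral swabs and should show in the blanks.

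With a between-person standard deviation of roughly twelve points, our standard error is about four points for all patients against controls, and about five between individual groups.

We should therefore see lower Streptococcus in carcinomas overall, with all three depth groups similarly below controls and no consistent depth gradient. Individual comparisons could miss significance if the true gap is smaller than sketched, and subtle depth effects would remain unresolved. Firmicutes will probably fall too, unless other members compensate, while other taxa gain share without necessarily increasing in absolute number.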